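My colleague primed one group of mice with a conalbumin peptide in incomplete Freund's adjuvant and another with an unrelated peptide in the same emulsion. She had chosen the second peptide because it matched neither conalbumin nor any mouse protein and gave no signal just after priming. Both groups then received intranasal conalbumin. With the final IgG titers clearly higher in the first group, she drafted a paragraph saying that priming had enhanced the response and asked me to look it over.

Her data support only the statement that the groups differ. An unrelated peptide can itself cut the response to a later protein to about a third, so a conalbumin peptide that did nothing could produce the same picture. Her checks do not exclude this. A peptide without homology can look silent after priming and still alter what follows.

She needs mice primed with adjuvant alone. I recommended repeating the experiment as follows.

1. Run the conalbumin peptide, the unrelated peptide and the peptide-free emulsion side by side. Add a buffer group to show what the adjuvant does, and a second unrelated peptide if space permits. Immunize every mouse identically with conalbumin.

2. Allow about 16s²/d² mice per group for 80% power, taking s from the standard deviation of her log10 titers and d as the log difference worth detecting. Increase this for multiple comparisons.

3. Calculate mean log10 titers for test (T), unrelated (C) and adjuvant-only (A) mice. Her present difference, T − C, is the sum of T − A and A − C. Estimate each by ANOVA with Tukey intervals, then take 10^difference for fold changes.

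4. Keep the word "enhanced" only if T is above both A and C. If T sits near A and C falls short, write that the control suppressed the response. If the intervals are broad, say the question remains open.

5. At the end, measure responses to the unrelated peptide, since antibodies to it may emerge late. Compare conalbumin-specific cytokines between the unrelated-peptide and adjuvant-only mice.

6. Assay individual conalbumin peptides too, because priming may raise reactivity to one region without raising the total titer.

I added that the evidence for suppression is limited, and her control may prove harmless. She cannot simply divide her effect by three, and work on mechanism should wait until she knows which group moved.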